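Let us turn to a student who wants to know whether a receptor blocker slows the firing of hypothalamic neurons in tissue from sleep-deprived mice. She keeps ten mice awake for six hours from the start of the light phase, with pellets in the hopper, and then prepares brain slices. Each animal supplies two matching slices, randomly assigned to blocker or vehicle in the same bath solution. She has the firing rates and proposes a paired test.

When would you worry about food? You would worry when comparing deprived mice with sleepers, because deprivation can cost about 5% of body weight or increase eating. Laboratories differ, so you would check intake and time-matched weight yourself. Weight loss needs fasted sleepers or supplementation, since pair-feeding falls short. Extra eating needs matched intake or food removal from both groups, and can still hide a deficit.

Here, however, both slices come from one mouse and share its entire feeding history. Energy balance cannot explain a difference between them. She should run her paired test.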